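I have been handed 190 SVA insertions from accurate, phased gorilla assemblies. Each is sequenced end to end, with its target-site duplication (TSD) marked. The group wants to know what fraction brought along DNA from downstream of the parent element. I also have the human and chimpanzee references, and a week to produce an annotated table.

My instinct is to keep extra sequence of at least 30 bp that maps uniquely, but that would undercount. Human SVA transductions can be about 9 bp, often just the parent's TSD, and longer ones can also match sibling insertions. I don't know how common either case is in gorilla, so I need to look.

I'll align to subfamily consensus and save everything between element and downstream TSD except poly(A) and isolated tail substitutions. Repeats stay unmasked.

Tiny pieces need candidate parents, which I can shortlist by subfamily and shared variants. I'll align each whole insertion to those parents with their flanks. The extra bases must match directly after the parent's tail, beginning with the parent's TSD. Otherwise they stay unresolved.

For longer pieces, I'll set aside hits followed by poly(A) or sharing a TSD pair with an SVA, since those are probably copies. Human and chimpanzee can help confirm the remaining locus.

Chance matches run at roughly N/4^k for N parents and k bases, and higher for A-rich sequence. I'll test unrelated flanks too, then give the fraction with and without short calls.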